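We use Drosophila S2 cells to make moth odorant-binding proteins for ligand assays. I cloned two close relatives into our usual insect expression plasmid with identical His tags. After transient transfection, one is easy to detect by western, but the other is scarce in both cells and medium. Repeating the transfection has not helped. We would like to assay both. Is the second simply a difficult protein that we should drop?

Keep it until you have tried the pair in another S2-compatible backbone. So far you know that one combination of coding sequence and plasmid performs badly. Success with its relative does not clear the plasmid, since a vector can restrict two similar inserts to very different degrees.

Look for a different 5′ UTR, and leave the tags, signal peptides and start codon context unchanged. Move the good producer as well, so you can distinguish a general boost from a selective rescue.

Test the four plasmids in parallel from at least two preparations apiece. Sample cells and medium consistently, blot dilutions to get measurable bands, and correct for loading. Across repeat transfections, compare the scarce/abundant ratio between backbones.

Should the ratio climb toward one, the "difficult protein" label was undeserved. Should it stay put, investigate RNA levels and turnover. For your assays, use whichever vector supplies each protein, and match the measured amounts.

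The basis for this advice is slim and comes from mammalian cells, so treat rescue in S2 cells as a possibility to test.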